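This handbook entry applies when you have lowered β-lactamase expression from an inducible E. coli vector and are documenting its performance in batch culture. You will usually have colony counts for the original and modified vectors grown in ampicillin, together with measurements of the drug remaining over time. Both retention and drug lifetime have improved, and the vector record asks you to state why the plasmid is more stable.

1. Culture both vectors with and without ampicillin, induced and uninduced. Lowering β-lactamase changes both drug survival and cellular workload, and omitting the drug separates them.

2. Track the proportion of carriers after induction and calculate modified minus original in each medium. This shows how much improvement needs antibiotic.

3. Record selection as a contributor only if omitting ampicillin reduces the improvement, because longer drug survival can be incidental.

4. If the improvement is unchanged, record it as independent of selection. List reduced burden as probable, since this comparison does not prove it.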